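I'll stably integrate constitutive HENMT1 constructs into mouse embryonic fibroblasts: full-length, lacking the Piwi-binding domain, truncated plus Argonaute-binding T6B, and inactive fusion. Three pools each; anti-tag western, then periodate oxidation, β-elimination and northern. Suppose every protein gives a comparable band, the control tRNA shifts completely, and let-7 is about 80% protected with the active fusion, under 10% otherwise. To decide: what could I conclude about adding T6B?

I could conclude that adding T6B turns truncated HENMT1 into an efficient methylator of let-7 in these fibroblasts, raising protection from under 10% to about 80%, consistent with recruitment to Argonaute.

Could the fusion simply be more abundant? That would require a substantial excess over the other proteins, and the western, detecting the same tag on each, shows comparable amounts. The modest differences a blot might miss would not plausibly explain a gap of more than eightfold. Three pools per construct also average over integration sites, so expression does not account for the result.

The truncated enzyme alone shows that removing the Piwi-binding domain is insufficient, and the full-length enzyme does no better. The inactive fusion shows that protection requires catalysis, so T6B binding by itself is not responsible. The complete tRNA shift confirms that oxidation and β-elimination worked, meaning that unshifted let-7 has a blocked 3′ end, as expected from 2′-O-methylation.

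The active T6B fusion is the construct to take forward.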